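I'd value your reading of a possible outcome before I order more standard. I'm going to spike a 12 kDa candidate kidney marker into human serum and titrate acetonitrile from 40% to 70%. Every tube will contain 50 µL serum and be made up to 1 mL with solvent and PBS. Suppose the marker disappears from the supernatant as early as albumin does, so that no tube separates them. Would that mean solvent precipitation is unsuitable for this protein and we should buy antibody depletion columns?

It would show only that the separation fails in PBS, which is the expected outcome for small markers under your conditions. When human serum is diluted twentyfold, PBS shifts their precipitation to lower acetonitrile percentages, leaving no range that removes the abundant proteins and spares the markers. Switching to 50 mM phosphate at pH 7.5 has the same drawback. With water there is such a range, at 60–65%, where the markers as a class mostly stay soluble. Your titration cannot find it, however finely you space the points, because every tube contains PBS.

I would find out whether your protein follows its class like this.

1. Add intact marker to one serum pool and divide it into 50 µL portions.
2. Dilute separate portions with 350 µL water, 350 µL PBS or 350 µL of 140 mM NaCl.
3. Bring each to 60% with 600 µL acetonitrile.
4. Allow 1 hour at 20 °C, followed by 10 minutes at 12,000 × g.
5. Save the pellets as well as the supernatants. Dry both and reconstitute them in a single buffer, so that their readings are comparable.
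6. Assay the marker and albumin in every fraction.

In the water tube, look for marker mainly in the supernatant and albumin mainly in the pellet. Removal of the major abundant proteins should average around 95%.

The NaCl tube helps with the cause, since PBS differs from water in salt level, ion type and pH control. Salt is the likely culprit if NaCl loses marker that water keeps. If PBS alone loses it, suspect that buffer's pH or components.

If all three lose the marker, repeat your titration from 45% to 70% using water. Hold the column order until that also fails, and otherwise proceed with the water condition that separates the two proteins.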